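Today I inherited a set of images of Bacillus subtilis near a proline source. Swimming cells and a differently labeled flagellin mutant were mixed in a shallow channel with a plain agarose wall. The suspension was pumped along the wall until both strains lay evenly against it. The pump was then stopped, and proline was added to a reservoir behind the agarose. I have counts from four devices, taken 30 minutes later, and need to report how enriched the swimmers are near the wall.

Most people would start by dividing swimmer density by mutant density, and I think that is right here. It requires the mutant to be present in the region I care about. That can fail when cells are simply added around a finished plug. A stagnant layer of cell-free liquid probably stays against the gel, swimmers cross it quickly, and non-swimmers remain outside, leaving a denominator close to zero.

In these devices, though, flow swept the wall, and both strains were lying against it before the proline arrived. There was no empty layer for either to cross, so I have no reason to replace the reference.

I'll mark the agarose boundary and count each strain in parallel 10 µm strips. I'll divide each strain's densities by its own level far from the wall, then divide the swimmer value by the mutant value in each strip. Each device gives me one curve, and I'll report the mean and spread of the four as enrichment at 30 minutes.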